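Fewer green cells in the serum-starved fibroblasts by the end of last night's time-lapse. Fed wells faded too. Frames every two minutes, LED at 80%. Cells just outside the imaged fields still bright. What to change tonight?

Cut the light dose. Fading in both conditions, with bright cells just outside the fields, points to photobleaching, possibly with phototoxicity. Starved cells may start dimmer and drop below your counting threshold sooner, or be more easily damaged, so last night's counts can't tell you about survival under starvation.

For tonight:

- Drop the LED to 10 to 20% without lengthening the exposure to compensate. Use 2 by 2 binning and accept the dimmest image you can still segment.
- Take GFP every 15 to 20 minutes, which is plenty for counting. If you need two-minute frames for tracking, take those in phase contrast.
- Use one plane, focus by hardware or transmitted light, and check that the LED switches off between frames.
- Use a low-background, phenol red-free imaging medium in both conditions if you have it, so you need less excitation.
- Start with fresh wells, as last night's fields may be damaged.

Before setting up, look at last night's final frames with the contrast turned up, or revisit those fields in phase. Flat, attached cells that have gone dim were bleached. Rounded, blebbing or missing cells only within the imaged fields indicate phototoxicity. Comparing unexposed areas of starved and fed wells will show whether starvation itself did anything.

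You can test the new settings in a few minutes by firing a whole night's number of exposures at a spare field. If intensity falls by more than about 10%, reduce the light further. That only checks bleaching, so also include fields in each condition imaged just at the start and end. If they match the time-lapse fields tomorrow, your imaging is gentle enough. If not, go to hourly GFP and count in phase.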